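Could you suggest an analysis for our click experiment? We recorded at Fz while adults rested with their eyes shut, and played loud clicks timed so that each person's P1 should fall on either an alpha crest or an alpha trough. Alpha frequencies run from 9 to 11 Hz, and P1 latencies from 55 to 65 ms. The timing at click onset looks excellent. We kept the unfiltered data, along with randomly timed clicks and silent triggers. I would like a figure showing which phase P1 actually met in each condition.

An alpha estimate from a zero-phase filter blends roughly 200 ms of past and future EEG, which at P1 includes the large later response to your click. Probably for that reason, opposite conditions can appear only a few tens of degrees apart there. Excellent onset timing does not prevent this, and seeing it would not mean that your clicks missed.

Build the figure with the endpoint-corrected Hilbert transform. For every trial, Fourier transform an unfiltered segment that stops at that person's P1 latency. Remove the negative frequencies, double the positive ones, and multiply by the complex response of a causal band-pass covering their alpha frequency ±25%. Transform back and keep the angle of the last point. Plot each condition's circular mean, expecting the two to be nearly opposite. Assess targeting separately, with segments that stop at the click.

Your caption should say that this estimate lags, so it cannot prove that alpha continued undisturbed. Real resetting remains possible. To see whether leakage is sufficient, add your average random-click response to the silent trials and check whether their zero-phase estimates also converge.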